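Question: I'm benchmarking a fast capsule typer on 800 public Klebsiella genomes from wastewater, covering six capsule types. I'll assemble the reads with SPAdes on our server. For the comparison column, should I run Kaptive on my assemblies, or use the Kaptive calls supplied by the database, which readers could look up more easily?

Best answer: The second option assumes that two runs are equivalent because the software has the same name. They needn't be, and in a benchmark any gap between them can show up as failure of the newcomer. If the database consistently files one capsule type under another, your typer will seem to have a specific blind spot, and you might even "fix" it to reproduce the mistake.

For Klebsiella this is a possibility to check. It does happen with Salmonella serovars, where around 5% of archived calls can differ from local ones, predominantly in one direction, and make up most of a second tool's apparent misses. Versions, settings or input type might be responsible, but the cause is unknown.

Run Kaptive yourself, then, and keep the public calls beside yours so that readers have both. Report concordance for each pair of sources, and see whether the conflicts favour one type. If so, build a tree of the disputed capsule genes with good references, and cluster core allele profiles and gene content separately. Avoid breaking ties by the closest genome's capsule name. Overrule the database only when local calls, tree and clustering concur, and list the remainder as unresolved.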